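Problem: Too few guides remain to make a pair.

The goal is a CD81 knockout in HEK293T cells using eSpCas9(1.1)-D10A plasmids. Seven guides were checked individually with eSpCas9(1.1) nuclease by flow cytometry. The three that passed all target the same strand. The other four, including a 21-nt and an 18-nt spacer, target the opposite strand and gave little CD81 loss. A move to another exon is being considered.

Likely cause: The nuclease check may have rejected usable guides. Weak cutters, including extended or shortened ones, can work well in D10A pairs.

Remedy: Restore all four. Test every opposite-strand, PAM-out pair within about 100 bp using eSpCas9(1.1)-D10A, with three independent replicates plus non-targeting and single-guide controls. Calculate (day 10 knockout fraction − background) / day 3 transfected fraction. Reject a guide only if all its pairings clearly lose. Rescue rests on limited evidence and can fail. If every pair is weak, try ordinary or Sniper D10A before redesigning.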